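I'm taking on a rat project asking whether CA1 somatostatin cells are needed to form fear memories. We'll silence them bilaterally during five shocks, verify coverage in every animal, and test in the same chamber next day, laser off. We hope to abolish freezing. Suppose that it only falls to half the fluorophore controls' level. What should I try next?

Missed targeting would be the obvious suspect, but coverage will be verified. What bothers me is imposing a state for learning and removing it for recall. Memories can depend on that state returning, so even the missing half might be stored. In mice, silencing probably biases recruitment towards disinhibited cells that ordinary cues reach poorly. If rats are similar, raising the power might just hide the memory better, and I'd call that success.

This is only a suspicion in rats, and mouse results vary between labs. Still, reduced laser-off freezing can't establish impaired formation, so my next move is to repeat the silencing at test. I'll run two minutes off, three on and two off at training settings, without shocks, in both the training chamber and a novel one. I'll counterbalance chambers, and order relative to the laser-off test. Residual recall could mask a rise in the training chamber, so I'll look in either for reversible freezing that is absent from fluorophore controls and opsin rats shocked without light.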